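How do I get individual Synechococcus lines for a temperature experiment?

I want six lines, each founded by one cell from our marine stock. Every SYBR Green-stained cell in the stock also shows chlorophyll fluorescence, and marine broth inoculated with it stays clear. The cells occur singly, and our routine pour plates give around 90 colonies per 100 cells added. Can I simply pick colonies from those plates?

Yes, ordinary pour plates suit this stock.

They cause trouble when a culture carries heterotrophic bacteria, which probably swim through soft agar and reach the colonies, and when the cyanobacteria cannot grow alone. That is when you would dry dilute spots onto a 0.2 µm filter above live helpers. Your staining and broth results show no heterotrophs to escape, and your cells already form colonies unaided. Adding helpers would only introduce a possible contaminant.

You can proceed as usual:

1. Count an exponentially growing culture and confirm that the cells are still single.
2. Boil 0.3% low-melting-point agarose in sterile seawater. When it reaches 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM and sodium bicarbonate to 6 mM. If your own recipe differs, keep it, since it works.
3. Dilute the culture in sterile medium so that separate dishes receive about 25, 50 and 100 cells.
4. Cool the agarose to your normal inoculation temperature, mix in the cells, and pour 15–20 mL per dish. Pour an uninoculated dish to check sterility.
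5. Let the plates set, seal them, and keep them upright at the stock's normal light and temperature. Avoid warm shelves, which cause condensation.
6. Count the colonies when they appear. Recovery near your usual 90%, from a suspension of single cells, supports each colony having one founder.
7. Using a fresh sterile tip each time, move well-separated colonies into 200 µL of medium apiece. Take about a dozen so that you have spares.
8. Scale up, then repeat your broth and staining checks to catch anything introduced during handling.

Any six lines that grow and pass those checks can go into the temperature experiment.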